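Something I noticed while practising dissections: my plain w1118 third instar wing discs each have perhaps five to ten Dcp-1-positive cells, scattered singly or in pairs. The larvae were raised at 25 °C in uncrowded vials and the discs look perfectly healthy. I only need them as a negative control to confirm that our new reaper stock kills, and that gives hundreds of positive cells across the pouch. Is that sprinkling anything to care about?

No, that's normal. Healthy third instar wing discs have a little background apoptosis, typically scattered single cells or small clusters, and five to ten is well within the usual range. It even shows that your Dcp-1 staining worked in the control.

Against hundreds of positive cells across the pouch, w1118 is a perfectly good negative control for confirming that the stock kills. Stain both genotypes side by side, image them with the same settings, and carry on.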